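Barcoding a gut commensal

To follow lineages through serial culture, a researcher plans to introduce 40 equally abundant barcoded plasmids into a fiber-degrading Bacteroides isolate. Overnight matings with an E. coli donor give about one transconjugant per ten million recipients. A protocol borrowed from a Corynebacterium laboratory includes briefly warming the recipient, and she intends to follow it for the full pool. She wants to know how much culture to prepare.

The warming step comes from an unrelated organism, and the stress that improves conjugation differs among bacteria. In Fusobacterium animalis, for example, brief ethanol exposure can roughly quadruple efficiency, while 15 minutes at 42°C offers no clear benefit. That guidance rests on one strain and cannot predict how Bacteroides will respond.

She should therefore divide several independent recipient cultures three ways. One portion receives 12% (vol/vol) ethanol for 15 minutes, another receives 42°C for 15 minutes, and the third remains untreated. All are washed before meeting the donor. She should count viable recipients before and after treatment, then record both transconjugants per recipient and colonies per mating. Total yield decides the choice, because killing cells can improve the ratio without adding a colony. Poor survival calls for a milder or shorter exposure.

Culture size follows from the chosen condition. A 95% chance of recovering every barcode requires about 40 × ln(800), or 267, independent transconjugants. Dividing by her present efficiency gives 2.7 billion recipients. She should allow extra for siblings and reduce the number only for a verified gain.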